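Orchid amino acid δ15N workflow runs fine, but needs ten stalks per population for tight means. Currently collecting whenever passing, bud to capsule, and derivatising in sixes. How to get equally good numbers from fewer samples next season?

My best bet is to collect at one developmental stage. Nitrogen moves from the stalk into flowers and capsules as the season advances, which can shift amino acid δ15N, so your ten stalks are probably partly averaging out the calendar.

Check this first with your existing data. Subtract each population's mean and plot the residuals against stage or collection date, then against derivatisation batch. A seasonal trend points to sampling, while steps between batches point to prep.

I would make these changes, in order:

1. Sample when the first flowers open. Go by stage, since populations flower on different dates, and record it for any plant you have to take early or late.
2. Take the same piece every time, such as 3 cm of stem just below the lowest flower, without bracts. Chill it, dry it promptly and mill the whole piece, because varying tissue proportions add scatter.
3. Spread each population across batches. Sixes are fine, but processing in collection order confounds batch with season and site. Store the dry powders, randomise them, and include the same orchid control powder in each batch until you know that batch effects are small.
4. Pool if the remaining scatter is between individual plants. Three or four composites, each with equal masses from three well-spaced stalks, should give a similar mean for far fewer analyses, provided analytical error is small. You lose individual values and get a rougher estimate of uncertainty, and it saves no plants.

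The number needed scales with variance, so cutting the standard deviation by 30% lets five stalks give the same standard error as ten. Use the spread among same-stage plants in your old data to see whether that is realistic.

Next season, collect eight per population where numbers allow, analyse five, and keep three as reserves in case the spread stays wide. Tagging plants in bud as you pass makes it much easier to time a single collecting visit.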